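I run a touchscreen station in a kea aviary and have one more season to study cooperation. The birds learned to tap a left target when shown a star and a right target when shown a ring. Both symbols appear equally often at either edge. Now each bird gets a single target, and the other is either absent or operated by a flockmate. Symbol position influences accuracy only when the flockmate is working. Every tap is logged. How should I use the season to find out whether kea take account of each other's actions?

First check whether each kea leaves its target alone when the other symbol appears. For every condition, extract accuracy and the proportions of own-symbol trials (H) and other-symbol trials (F) with a tap. Birds that learned only to choose may tap every time. Since accuracy is (H + 1 − F)/2, they then score 50% at either position, and simply comparing position effects would falsely favour a social explanation.

If H is well above F, keep your control. If both approach one, devote the season to go/no-go training. Use centred symbols, errorless trials first, and rewards for correct taps and correct pauses. Build pauses from roughly one second to the full window, stepping up after two successive 40-trial blocks at 80%. Require eight of ten on refreshers and keep tracking withholding. Retest everything, counterbalancing rewarded and unrewarded solo pauses, and fit a binomial mixed model.

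The effect may then emerge without a flockmate. If it stays specific to pairs, add a matched nonsocial control. The evidence is sparse and inconsistent across labs, so let your own retest decide.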